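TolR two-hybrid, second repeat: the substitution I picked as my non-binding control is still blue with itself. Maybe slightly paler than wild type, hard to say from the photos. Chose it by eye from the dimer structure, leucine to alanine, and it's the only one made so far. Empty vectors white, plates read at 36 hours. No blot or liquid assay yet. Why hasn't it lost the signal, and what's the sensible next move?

Most likely one leucine to alanine change is too mild. TolR's periplasmic dimer has an extensive interface, and overexpressed fusions concentrated in the membrane can tolerate considerable weakening. X-gal also saturates, so by 36 hours a severalfold drop can look nearly wild type. Finally, if these are full-length fusions, the transmembrane helices or the host's TolQ could hold them together even with that contact broken.

Run a liquid β-galactosidase assay first. Grow three or four independent cotransformants each of wild type, mutant and empty vectors at 30°C with 0.5 mM IPTG, making sure the substitution is in both partners. Include TolR against an unrelated inner membrane fusion, which is a fairer baseline than empty vectors and may be all the negative control you need. Save pellets for an anti-CyaA blot, since a drop only counts if the protein is still there.

If the signal is partly reduced, add a second interface substitution. If it's unchanged, run the structure through PISA and make three or four mutants in parallel, putting aspartate or arginine at positions buried between subunits but outside the monomer's core.

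If your fusions are full length, also test wild type and your current mutant as periplasmic domains alone in that round. Put T18 and T25 in place of the tail and helix, with no signal peptide. The domain then stays in the cytoplasm, free of membrane crowding and TolQ, which can expose a hidden defect, provided its wild-type version gives a signal. If it doesn't, and the full-length mutants stay blue, swap the transmembrane helix or use a tolQR deletion of the reporter strain.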